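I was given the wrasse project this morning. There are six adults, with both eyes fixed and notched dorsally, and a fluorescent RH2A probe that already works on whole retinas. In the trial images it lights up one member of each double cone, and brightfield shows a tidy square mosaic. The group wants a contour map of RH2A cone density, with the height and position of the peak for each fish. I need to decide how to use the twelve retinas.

My first impulse is to hybridize everything and count what glows. But that processing appears to remove photoreceptors, and it can leave poorly labelled patches. I could get low densities and a misplaced peak from slides that look excellent. Extra sampling or a shrinkage correction would not bring those cells back. The decision that matters most is therefore to leave one retina per fish unhybridized and get my numbers there.

I will hybridize the other to settle identity. Comparing fluorescence with brightfield in intact patches across all regions, I will score which cones are positive and in what proportion. The trial images alone cannot tell me that the pattern holds everywhere.

Next I will mount each unhybridized retina photoreceptor side up, oriented by its notch. I will run an optical fractionator over about 200 systematic random sites, recording singles and double-cone pairs separately. I want a coefficient of error below 0.1, with a finer grid around peaks.

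Each site's density is its count divided by frame area in mm². If virtually every pair has one positive member, RH2A density equals pair density. Counting both members would double it. If expression is partial, I could multiply pair density by the mean number of positive members per intact pair in the other eye's matching region. That is untested, and assumes mirror-image eyes and truly negative unlabelled cells.

I will smooth with a Gaussian kernel matched to grid spacing and read off the peaks.

As checks, I expect about two pairs per single cone, and I will calculate labelled density over morphological density by region, since the evidence for loss is slim and offers no standard correction. Values below one suggest missing or unlabelled cells, though shrinkage could mask them. Any dip gets inspected in brightfield.

Should RH2A prove confined to a local subset of identical-looking cones, I will map the label itself, confirm it in several fish, and flag the densities as probably low. Very rare cells would be plotted individually.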